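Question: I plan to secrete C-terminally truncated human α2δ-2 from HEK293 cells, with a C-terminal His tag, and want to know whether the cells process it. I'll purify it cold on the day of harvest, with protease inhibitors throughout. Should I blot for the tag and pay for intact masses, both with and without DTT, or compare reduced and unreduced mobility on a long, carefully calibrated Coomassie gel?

Best answer: Most people would worry about clipping during purification, but your quick, cold preparation with inhibitors deals reasonably with that.

What separates your options is that the second never detects the piece supposed to leave. Bands can move for reasons other than lost mass, and better calibration only measures the ambiguous movement more precisely.

Your protein's relative, soluble truncated α2δ-1 from HEK293 cells, falls from about 200 to 180 kDa on reduction while mostly remaining one chain. There's no explanation yet, so α2δ-2 may or may not follow suit. If it does, Coomassie would credit your cells with cleavage they hardly perform.

Take the first option, because even a drop that matches δ doesn't establish processing. See whether the reduced main band still carries the tag, which marks uncleaved protein, and stop the gel early enough to catch free δ. Then compare the two masses. They should be nearly identical for one chain, and differ by δ plus its glycans for two. If the methods conflict, reduce again with denaturant present.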